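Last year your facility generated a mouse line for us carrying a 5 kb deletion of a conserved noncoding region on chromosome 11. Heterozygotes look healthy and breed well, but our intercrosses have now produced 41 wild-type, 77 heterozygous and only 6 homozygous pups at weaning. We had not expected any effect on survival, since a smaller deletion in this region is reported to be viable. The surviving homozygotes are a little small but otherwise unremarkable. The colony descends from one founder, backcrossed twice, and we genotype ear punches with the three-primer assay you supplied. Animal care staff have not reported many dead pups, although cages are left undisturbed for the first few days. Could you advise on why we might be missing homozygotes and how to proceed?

Most homozygotes are probably dying before or shortly after birth. You would expect about 39, so six is not chance, and mothers often eat dead newborns unnoticed. The larger deletion may remove an essential element that the smaller one spares.

A linked mutation or rearrangement from the founder is also possible after only two backcrosses. Mistyping is less likely, since heterozygotes are not in excess, but retype the survivors and some heterozygotes with separate reactions for each allele.

I would genotype about 40 embryos at E18.5. Normal ratios point to postnatal loss, so then watch births and examine breathing, feeding, palate and heart. If homozygotes are already missing, work back through E14.5 and E10.5. Save tissue for neighbouring gene expression.

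Meanwhile, check the locus by long-read sequencing and keep backcrossing. An independent founder line would best confirm causation.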